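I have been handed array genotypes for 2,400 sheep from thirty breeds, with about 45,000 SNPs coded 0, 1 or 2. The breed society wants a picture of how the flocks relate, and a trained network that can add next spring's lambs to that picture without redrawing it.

A contrastive encoder fits, so I need two altered views of each sheep. My instinct is to hide markers, but that alone could roughly quadruple my held-out classification error, and hiding more won't help. Perhaps the exact surviving calls let the network fingerprint animals, though that explanation is untested.

I'll therefore rely on allele flipping. For every view in every batch, I'll draw separate flip and mask rates uniformly from 0 to 0.99, however unbiological that feels. Flipped homozygotes become 1, and flipped heterozygotes become 0 or 2 with equal chance. Masking follows, then one-hot encoding with missing as a fourth state.

Two convolutional and three dense layers will produce a three-dimensional unit vector, plotted by equal-area projection. For anchor a, second view p and each other sheep n, I'll subtract (a+p+2n)/4, divide by the largest resulting length, and minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]).

The advantage is uncertain for closely related breeds, so I'll compare against masking alone, classifying withheld sheep by their three nearest training neighbors.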